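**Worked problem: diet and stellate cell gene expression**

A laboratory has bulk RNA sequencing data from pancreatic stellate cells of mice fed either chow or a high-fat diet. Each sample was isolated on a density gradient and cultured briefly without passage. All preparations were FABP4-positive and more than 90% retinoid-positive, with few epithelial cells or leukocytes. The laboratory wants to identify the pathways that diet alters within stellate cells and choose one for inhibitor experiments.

Pathway analysis must wait until the composition of the samples is known. Mesothelial cells from the surface of the gland can co-purify with stellate cells and escape all the listed checks, sometimes contributing around a third of the cells. Bulk sequencing averages the two populations. If one diet group yields more mesothelium, its fibroblast genes can appear repressed even though no stellate cell has changed.

Proceed in the following order.

1. For every sample, plot normalised expression of the mesothelial genes Msln and Upk1b beside the fibroblast genes Dpt and Ly6a. This is the most important step. Fabp4, Pdpn and Pdgfra are shared, and Krt19 may come from mesothelium as well as ducts.
2. Treat substantial Msln and Upk1b as evidence of a mixture. If they track with diet, composition may explain the apparent pathway changes. Even a balanced mixture leaves open which cell type responded.
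3. Prepare cells from both groups at the culture age used for sequencing. Measure the same four genes by qPCR, and co-stain for SCA1 on fibroblasts and GPM6A on mesothelium. Score each against all nucleated cells. Typical contamination is poorly established, so these counts should guide the decision.
4. Where mesothelium is appreciable, collect retinoid-positive, F4/80-negative, SCA1-positive cells from both groups. Gate out CD31 and CD45 to remove SCA1-bearing endothelium and leukocytes. Avoid LY6C or DPP4 selection, which would retain only some fibroblasts.
5. Stain and run qPCR again, looking for a steep loss of Msln and Upk1b with preserved Dpt. A provisional, unvalidated goal is at least 90% SCA1-positive fibroblasts and fewer than 5% GPM6A-positive cells.
6. Check for activation by measuring Acta2 in cultures with and without sorting.

Choose a pathway for inhibitor work once its response to diet has been confirmed in the purified fibroblasts.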